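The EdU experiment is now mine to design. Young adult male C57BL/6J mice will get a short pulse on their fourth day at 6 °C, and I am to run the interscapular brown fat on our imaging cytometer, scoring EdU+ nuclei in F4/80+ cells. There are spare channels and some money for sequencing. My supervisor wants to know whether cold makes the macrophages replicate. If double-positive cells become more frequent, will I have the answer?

EdU will show DNA synthesis, but the cell's name would rest on F4/80. In this fat at day four, new macrophages build up while immune proliferation transcripts are concentrated in dendritic cells, whose monocyte-derived subset expresses Adgre1, the F4/80 gene.

I'll therefore add single-cell RNA sequencing. Cd209a will mark monocyte-derived dendritic cells, high Irf8 and Naaa the type 1 cells, Folr2 and Mrc1 resident macrophages, and Trem2 and Gpnmb lipid-handling ones. Then I'll see where Birc5 and Mki67 fall relative to Adgre1. In the spare channels I'll try CD64+ MerTK+ CD209a− and compare its EdU+ fraction with the whole F4/80+ gate's in each sample. Much less labelling in the subset means other cells inflate the total.

Is this sure to work? I can rely on the transcript pattern in these mice, and on sequencing as a workable way to assign identity. The antibody combination is only worth trying and may need adjustment. I'll run both, and write "F4/80+ myeloid cells" wherever that marker is my only evidence.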